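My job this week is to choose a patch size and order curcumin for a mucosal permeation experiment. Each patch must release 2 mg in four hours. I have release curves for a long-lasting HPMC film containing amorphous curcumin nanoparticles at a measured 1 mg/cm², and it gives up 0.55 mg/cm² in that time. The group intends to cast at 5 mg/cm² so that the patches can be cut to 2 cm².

Area equals required dose divided by mass released per area, and I don't know that denominator at the new loading. Square-root scaling gives 0.55 × √5, or about 1.2 mg/cm², making 2 cm² look sufficient. Holding released mass constant gives 3.6 cm², which feels conservative.

Neither is safe. Extra amorphous drug in a persistent gel can lower the mass released, probably by precipitating inside. If I assume 4% release, I get 0.2 mg/cm² and need an impractical 10 cm². That estimate rests on thin evidence, so the order waits for measurements.

I'll run both HPMC loadings, checking that the medium can dissolve the whole dose, and compare curves in mg/cm². Alongside them I'll test high-load hydroxypropyl starch and time disintegration. A matrix that breaks up sooner is my likeliest fix, whereas another plasticizer or an additive that helps at low loading is unlikely to be enough.

A 2 cm² patch needs a measured release of 1 mg/cm². Once a film meets that and passes uniformity and storage crystallinity checks, I'll calculate the order.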